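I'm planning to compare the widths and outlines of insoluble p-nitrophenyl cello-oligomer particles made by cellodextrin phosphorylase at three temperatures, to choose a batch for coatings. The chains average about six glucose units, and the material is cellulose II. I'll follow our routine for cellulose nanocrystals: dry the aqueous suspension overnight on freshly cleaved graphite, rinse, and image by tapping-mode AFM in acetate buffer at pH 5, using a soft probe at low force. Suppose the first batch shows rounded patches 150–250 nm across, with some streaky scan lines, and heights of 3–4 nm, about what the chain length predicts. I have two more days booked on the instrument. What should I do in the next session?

A height of 3–4 nm fits chains of six glucose units standing upright in a cellulose II sheet, which is encouraging. But you want widths and outlines, so it matters whether those patches really are your particles. I would expect crystalline sheets to show flat tops and some straight edges, although small or poorly ordered ones could be rounded.

Tip broadening is unlikely to explain the shape, since an ordinary tip adds perhaps ten or twenty nanometers to an object this thin. Dissolution is also unlikely, because the material is insoluble and pH 5 acetate is mild. Drying could cause aggregation, but that should tend to give stacks and uneven heights. The streaks suggest something soft or loosely attached, without telling you what.

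The graphite concerns me more. You are covering a dry, hydrophobic surface with aqueous buffer, which can leave surface nanobubbles. These can be round, a few nanometers tall and a few hundred wide, and they can survive gentle tapping while deforming enough to streak. Meanwhile, your sheets probably expose fairly hydrophilic faces, despite the nitrophenyl groups, so the rinse may have removed many of them. With ordinary nanocrystals, the rod shape protects you from this confusion. Here, the height could match by coincidence, and you might spend two days comparing bubbles.

Nothing about choosing a coating batch by lateral dimensions requires imaging in liquid. Drying may alter thickness slightly, but it should largely preserve the outlines, and your routine already includes it.

In the next session, I would deposit a dilute, water-washed sample of the same batch on freshly cleaved mica, dry it without rinsing, and image in air. As one check, run your original graphite routine with particle-free liquid, where similar patches would show that the first images cannot be trusted. Then use the last day to compare all three batches on mica. I am only moderately suspicious that the patches are bubbles, but quite confident that this preparation will give you a more reliable comparison.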